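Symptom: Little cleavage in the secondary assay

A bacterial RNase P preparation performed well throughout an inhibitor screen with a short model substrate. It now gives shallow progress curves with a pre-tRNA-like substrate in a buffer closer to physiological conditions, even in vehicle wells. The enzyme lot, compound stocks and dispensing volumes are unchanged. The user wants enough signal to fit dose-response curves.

Suspect the DMSO first. An enzyme that withstands 30% while cutting a minihelix in abundant Mg²⁺ and salt may withstand only about 2% with a more native substrate and fewer ions. Even 1% can matter. Longer incubation leaves the inhibition in place, and normalizing to vehicle merely hides it.

To check, run the secondary assay with 0, 0.5, 1, 2, 5 and 10% DMSO. Divide each initial rate by the rate without solvent, and use only levels giving a ratio near one. Compare that limit with the percentage you need, which is 100 × highest dose / stock concentration.

If you need more, make stronger stocks or dissolve fresh solid in PEG 200. A final 10% PEG 200 can work, provided the compounds stay dissolved and it passes the same titration. Then find the linear phase again, retain a solvent-free control and confirm cleavage on a denaturing gel.

Few assays underlie these figures. If your working DMSO level costs no activity, keep it and look for another cause.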